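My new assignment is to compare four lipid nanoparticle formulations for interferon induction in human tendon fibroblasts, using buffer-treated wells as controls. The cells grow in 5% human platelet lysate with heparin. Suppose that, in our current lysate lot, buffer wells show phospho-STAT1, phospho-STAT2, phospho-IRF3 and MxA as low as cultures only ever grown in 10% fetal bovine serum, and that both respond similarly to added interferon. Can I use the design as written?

I would worry if the medium were stimulating my controls. That happens in DBTRG-05MG glioblastoma cells, where platelet lysate with heparin raises STAT1, STAT2 and IRF3 phosphorylation with nothing else added, and the assay belongs in serum.

My fibroblasts, however, sit as low as cells that have never seen lysate, and they answer interferon just as well. Their buffer wells are a true resting baseline, so changing medium would gain me nothing. I will stay with this lot and report each formulation as fold change over its matched buffer wells.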